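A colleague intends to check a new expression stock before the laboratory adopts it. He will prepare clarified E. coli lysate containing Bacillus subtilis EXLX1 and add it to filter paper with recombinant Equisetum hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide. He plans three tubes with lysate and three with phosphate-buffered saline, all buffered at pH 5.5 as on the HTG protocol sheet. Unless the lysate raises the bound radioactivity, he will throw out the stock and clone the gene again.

The plan's main weakness is its pH, which could send him back to cloning for no reason. Although pH 5.5 is right for measuring HTG alone, functional EXLX1 gives little or no increase there. It gives a moderate increase between pH 6 and 6.8 and its largest at 4.5, which is the value he should use.

A positive result would also be ambiguous, since saline does not reproduce the other contents of a lysate. He needs an empty-vector extract processed identically, including any glycerol. Bovine serum albumin (BSA) belongs in every reaction as a control for general protein effects.

The revised procedure begins with the buffer. Phosphate from the samples alters the final pH, so he should make a large mock reaction and adjust the succinate stock until the combined mixture measures 4.5.

Each tube then receives 20 mg of alkali-treated, washed paper and 20 µl of phosphate-buffered saline carrying 400–800 ng of EXLX1 or the matching control extract. He should start the reaction with 10 µl containing HTG, 1 kBq of the oligosaccharide, 0.45 M sodium succinate and 0.1% BSA. Triplicates are appropriate, and he should add a set with inactive HTG as blanks.

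The sealed tubes stand at 22°C for 24 hours, within HTG's linear range, before being stopped with 30% formic acid. The paper is washed with 6 M NaOH, first for 12 hours at 20°C and then for an hour at 100°C. The hot wash calls for resistant vessels and face protection. An overnight rinse in running water precedes scintillation counting.

Finally, he should subtract the blanks and divide the EXLX1 value by the empty-vector value. If nothing stimulates, he should check the activity of both proteins before blaming the clone. The plan can go ahead with these changes, and a ratio consistently above 1 at pH 4.5 justifies keeping the stock.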